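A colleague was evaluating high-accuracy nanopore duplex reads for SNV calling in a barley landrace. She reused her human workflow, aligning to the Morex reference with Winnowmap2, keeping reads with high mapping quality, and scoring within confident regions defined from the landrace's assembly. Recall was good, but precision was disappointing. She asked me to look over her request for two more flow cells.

I advised postponing the order. Whatever the instrument, landrace DNA absent from Morex can align convincingly to similar repeats within scored regions. That can be more damaging than polyploidy, and extra coverage reinforces it.

She should simulate reads from her assembly at 10-fold and 30-fold, then repeat the calling using only those mostly derived from one-to-one regions. Recovered precision, with no penalty for depth, would implicate misplacement. She should also try minimap2. Despite their parity on human data, Winnowmap2 will probably give lower F1, though that needs confirming on duplex reads.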